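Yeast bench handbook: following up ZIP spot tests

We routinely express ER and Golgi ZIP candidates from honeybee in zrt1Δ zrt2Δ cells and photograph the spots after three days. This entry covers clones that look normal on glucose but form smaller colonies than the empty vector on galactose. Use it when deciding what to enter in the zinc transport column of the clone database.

1. Enter "unresolved," because transport may oversupply the cytosol even in this host.
2. Respot clone and vector on galactose with and without 20 µM TPEN, which chelates intracellular zinc. Reduce it if the vector falters.
3. Require the clone's own growth to improve, since control inhibition also narrows the difference.
4. Treat sensitivity to 3 mM ZnCl₂ as secondary, because unrelated stresses can add up.
5. Log rescue as "consistent with zinc transport into the cytosol." Evidence for this approach is limited, so check with a transport-dead mutant.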